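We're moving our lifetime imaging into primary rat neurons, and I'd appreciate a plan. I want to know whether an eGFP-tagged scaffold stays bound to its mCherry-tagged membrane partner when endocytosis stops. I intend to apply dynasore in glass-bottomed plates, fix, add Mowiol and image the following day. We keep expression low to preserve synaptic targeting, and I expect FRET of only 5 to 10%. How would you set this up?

What catches my eye is dynasore alongside a dim donor. The compound shines in both your channels and can stay behind after fixative, detergent, borohydride and washes, ending up all through the Mowiol. Your eGFP could appear to decay in roughly 0.7 ns instead of 2, which looks like massive binding. Giving the reference neurons dynasore too won't reliably compensate, because each neuron's brightness sets how much the drug distorts it.

Spend your first plate on controls: no cells, untransfected neurons and scaffold-only neurons, each with drug or vehicle. Mount them, wait overnight as planned, and record green and red at your real settings. The evidence here is slim, and your dose and washes may behave differently.

Before applying any mask or subtraction, look for fluorescence between neurites, and see whether the scaffold-only lifetime has shortened. Divide the counts the drug adds to untransfected neurons by the total in expressing neurons to get f. Your reading will be about (1 − f)τcell + fτdrug. By that arithmetic, an f of 0.08 at 0.7 ns fakes about 5% FRET, so you need far less.

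If it passes, no correction is needed. Otherwise, try dominant-negative dynamin, knockdown or another inhibitor put through the same controls. Longer washes or fitting a measured background decay count as solutions only if they bring the donor-only lifetime back to its vehicle value. Call any drug-dominated sample unmeasurable, and don't trust a biexponential fit, which can assign the drug to bound scaffold.

On the real plate, give each row its own donor-only wells to cover baseline shifts. Use E = 1 − τDA/τD, with τDA from the paired proteins and τD from that row's donor alone.

If you have polarisers, excite eGFP and collect parallel and perpendicular red emission. Anisotropy is (Ipar − G·Iperp)/(Ipar + 2G·Iperp), with G balancing detection efficiency. Binding should reduce it, so an increase alongside a shorter lifetime is probably an artefact. Lastly, verify that the partner really stops internalising.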